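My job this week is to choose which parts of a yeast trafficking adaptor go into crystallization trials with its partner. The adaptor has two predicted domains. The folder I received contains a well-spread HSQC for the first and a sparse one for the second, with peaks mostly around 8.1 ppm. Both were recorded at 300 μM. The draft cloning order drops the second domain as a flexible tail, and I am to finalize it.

Before deleting anything, I will rerun the second domain at about 20 μM, with far more scans and CHAPS raised stepwise toward 10 mM. An aggregated fold can show only its mobile residues and pass for a tail, so trimming could remove part of the binding site. Many new dispersed peaks would argue against that label. Evidence for this remedy is sparse, so I will cross-check with gel filtration. Since CHAPS could suppress binding, I will also add unlabeled domain in slight excess to detergent-free ¹⁵N-labeled partner, watching for fading or movement against a nonbinding control.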